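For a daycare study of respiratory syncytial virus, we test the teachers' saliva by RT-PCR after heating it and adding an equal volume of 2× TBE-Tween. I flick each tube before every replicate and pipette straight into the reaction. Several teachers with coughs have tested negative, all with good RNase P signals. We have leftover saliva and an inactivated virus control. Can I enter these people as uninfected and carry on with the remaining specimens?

The flick before every replicate stands out, because nothing in your procedure removes saliva debris. Resuspending it can inhibit amplification enough to hide an infection. Good RNase P signals cannot clear those negatives, since the human target may amplify while the viral one fails.

For the remaining specimens, do all mixing when the buffer goes in. Leave the tubes standing at room temperature for a minimum of five minutes, then draw each 5 µL from the top layer into 15 µL of master mix. If you stir up the deposit, wait again.

Support for this comes from SARS-CoV-2 and is inconsistent between laboratories, so test it with your virus. Add inactivated control at roughly a million genome copies per mL to a few dozen unpooled negative salivas before heating. Compare detection and Ct in flicked and settled replicates.

Settling will not recover everything, and extra dilution or heat is unreliable. Before classifying the coughing teachers, extract RNA from their leftover saliva or collect swabs.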